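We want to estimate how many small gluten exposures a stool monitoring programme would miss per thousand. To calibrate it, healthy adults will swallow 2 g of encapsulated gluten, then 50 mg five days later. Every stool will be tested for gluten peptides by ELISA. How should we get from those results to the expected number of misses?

Positives after the second dose combine fresh excretion with leftover excretion. After 2 g, peptides come and go, occasionally returning around day seven, after several negative days, at levels resembling a fresh 50 mg dose. Crediting everything to the second dose can therefore understate misses.

Among N participants, let U have second-dose positives only within the first dose's provisional eight-day window, and D have attributable positives. Record the U cases as "indeterminate, possible carryover". Misses per thousand then span 1000(N − D − U)/N to 1000(N − D)/N.

Here the second dose's three-day window overlaps completely, forcing D to zero. Try a two-week gap before calibrating.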